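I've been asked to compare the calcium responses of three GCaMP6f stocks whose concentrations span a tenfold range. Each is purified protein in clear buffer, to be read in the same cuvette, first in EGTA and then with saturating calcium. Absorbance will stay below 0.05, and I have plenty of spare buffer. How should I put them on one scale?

Reabsorption of light in the strongest stock is the obvious worry, but that absorbance is too low for it to matter.

I would be dividing by baselines of very different brightness, which misleads when the specimen adds light that the blank lacks. Bacterial spores missing dipicolinic acid can similarly seem to contain it, because other material absorbs at the assay's wavelength. In chromaffin cells unevenly labelled by TH-Cre, barely fluorescent cells give about sevenfold smaller F/F0 with normal kinetics, probably because autofluorescence dominates their baseline.

That explanation needs cellular material, though, and my cuvette holds none. Buffer reproduces everything except the protein, so concentration will cancel. I'll use ordinary F/F0: read buffer and stocks at identical settings, subtract the buffer, and divide each calcium-saturated reading by its EGTA reading. Then I can compare the three directly.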